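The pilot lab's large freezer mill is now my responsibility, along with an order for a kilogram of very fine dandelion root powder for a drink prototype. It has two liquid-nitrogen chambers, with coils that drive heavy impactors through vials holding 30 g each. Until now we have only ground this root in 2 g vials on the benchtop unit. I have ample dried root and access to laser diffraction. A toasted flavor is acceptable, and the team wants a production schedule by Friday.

With so many vials ahead, running flat out is tempting. Yet this larger machine still moves its impactors magnetically, so counting blows could point me the wrong way. Beyond some rate the powder can get coarser, by something like a factor of two at full speed, and I could burn nitrogen all afternoon without recovering the difference. Incomplete strokes are a plausible but unproven cause.

I can't borrow the benchtop optimum either, because both vial and load have changed. The guidance I have is based on just one mill and material, so I need my own curve.

First, I'll load both chambers as I would for production and try 10 per second, with a 5-minute precool, four grinding periods of 3 minutes and 1-minute cooling breaks.

Second, I'll put fresh root through that schedule at 8, 12 and 15. This is where my effort belongs, since even a miss of two per second can cost a lot of fineness.

Third, I'll compute D[3,2] = 1/Σ(vᵢ/dᵢ) from each diffraction result, vᵢ being the fraction of volume at diameter dᵢ. I want the minimum, together with a low 90th-percentile diameter, because a coarse tail will feel sandy in a drink.

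Fourth, I'll stay at the best rate and vary the four periods from 1 to 5 minutes each. The shortest that reaches the size plateau sets my throughput.

Fifth, I'll repeat that rate and the two flanking it on separately milled batches, so Friday's schedule doesn't hang on a lucky vial. If a fast run stops getting finer, my next move is to turn the rate down.

Since toasting is allowed, I can also try 180 °C for 15 minutes beforehand. It might roughly halve the size again, although a few extra minutes can scorch the root and undo some of the gain. The team must accept darker powder with altered solubility and composition, and I would recheck the rate on the roasted root.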